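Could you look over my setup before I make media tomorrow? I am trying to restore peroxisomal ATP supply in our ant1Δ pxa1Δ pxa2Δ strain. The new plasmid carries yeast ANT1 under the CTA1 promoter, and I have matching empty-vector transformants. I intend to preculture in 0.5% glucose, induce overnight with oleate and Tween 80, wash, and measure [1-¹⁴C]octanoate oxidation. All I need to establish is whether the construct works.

Oleate induction is the standard route, and its weakness is that oleoyl-CoA can apparently compete with ATP at transporters that carry it well, such as ABCD2 and ABCD3. Those call for ethanol culture. Your plasmid, however, encodes Ant1p, an adenine nucleotide carrier that does not transport acyl-CoA and is readily detected after oleate growth.

Make the medium as planned. Assay washed cells for one hour at 28°C, then divide labelled CO₂ plus acid-soluble products by time and cell number. A clear increase over oleate-grown empty vector shows that the construct works.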